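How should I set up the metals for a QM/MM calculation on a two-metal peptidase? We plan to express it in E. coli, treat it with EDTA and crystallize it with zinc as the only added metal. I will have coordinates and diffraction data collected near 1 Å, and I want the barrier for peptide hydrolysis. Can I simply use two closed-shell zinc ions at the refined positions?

Identify the metals first, because your charges, spin states and starting geometry depend on them. Prepared this way, Trypanosoma brucei acidic leucine aminopeptidase can contain what is most likely manganese at both sites. Your enzyme needs checking, and anomalous peaks near 1 Å will not do it, since both elements produce them.

Ask for X-ray fluorescence spectra of the crystal and a solution blank, excited at 0.98 Å. Look for zinc at 8.64 keV and manganese at 5.90 keV. If zinc alone exceeds the blank and no other transition metal appears, accept it at sites with strong anomalous peaks and sensible coordination.

Failing that, get data from one crystal at 0.98 and 1.305 Å, keeping Friedel mates apart. Compare anomalous difference maps using refined phases and equal resolution. Given comparable quality, zinc retains about a fifth of its peak at 1.305 Å, whereas manganese rises by about half. Iron, cobalt, nickel and copper also rise, so name the element from fluorescence.

This will not establish the physiological cofactor. Build your calculation around the metal those measurements support, and describe it as the crystallized form.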